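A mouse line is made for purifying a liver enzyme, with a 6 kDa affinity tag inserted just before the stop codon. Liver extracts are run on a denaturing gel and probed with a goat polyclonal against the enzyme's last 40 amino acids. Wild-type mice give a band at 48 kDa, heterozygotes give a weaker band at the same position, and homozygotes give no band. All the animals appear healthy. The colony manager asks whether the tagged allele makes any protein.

Question 1. The tag adjoins the same short peptide that the goat was immunised with. Why does that matter?

Answer. Even a polyclonal may depend on an epitope containing the free terminal carboxyl group. Fusion removes that group while preserving every residue, and denaturation cannot restore it. An abundant but unrecognised fusion would therefore give the same pattern as a silent allele. The frequency of this failure is unknown, so each serum needs testing.

Question 2. Which experiment separates those possibilities?

Answer. Blot all three genotypes in duplicate. Probe one membrane with the goat serum and the other with an antibody against a region far from the tag. Expression predicts a band near 54 kDa in homozygotes, and both 48 and 54 kDa bands in heterozygotes.

Question 3. What should the manager be told?

Answer. If only the second antibody detects 54 kDa, the allele is expressed and the goat serum reports untagged enzyme alone. If neither detects it, expression is unconfirmed. The original blot cannot justify abandoning the line.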